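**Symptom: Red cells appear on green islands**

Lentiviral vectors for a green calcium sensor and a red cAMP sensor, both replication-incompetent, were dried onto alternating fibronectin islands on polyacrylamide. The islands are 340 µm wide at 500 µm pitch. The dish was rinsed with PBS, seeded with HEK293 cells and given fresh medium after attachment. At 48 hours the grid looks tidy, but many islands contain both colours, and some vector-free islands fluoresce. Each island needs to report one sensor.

**Likely cause:** Suspect the PBS rinse and the early medium change. Both look like cleaning steps, yet they may lift vector or barely attached cells and drop them on islands only 160 µm away. Left alone, the deposit mostly stays in place.

**Remedy:** Repeat with both steps removed.

1. Print a new dish, store it on ice and seed the same day. Freezing reduces transduction.
2. Dispense cells in complete medium gently onto the unrinsed surface at around 40% confluence.
3. Leave it untouched at room temperature for 30 minutes.
4. Transfer it to the incubator without sloshing or replacing the medium.
5. After two to three days, divide the fluorescent cell count on vector-free islands by their total cell count.

**If mixing persists:** Look for forceful pipetting or overgrowth, since HEK293 mounds detach readily by day four. Established arrays tolerate perfusion during imaging.

**Confirming the diagnosis:** Neither the size nor the mechanism of the rinse effect is established. Process a sister dish the old way and compare the fractions.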